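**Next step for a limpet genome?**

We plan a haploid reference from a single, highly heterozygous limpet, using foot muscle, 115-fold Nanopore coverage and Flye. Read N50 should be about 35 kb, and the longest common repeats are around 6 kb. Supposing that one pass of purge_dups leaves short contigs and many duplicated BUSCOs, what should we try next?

**Best answer**

Most people would blame repeats, but your reads should span the common ones easily.

Notice instead that you're requesting one sequence from a mixture of two. Wherever the two differ enough, an assembly graph branches, producing spare copies and broken contigs. Trimming the output can't undo decisions made while building it.

Your limpet's parental chromosomes could do this, so further purging may leave it just as fragmented. The remedy is to change the input, though you should treat it as a trial in your limpet.

Map the reads to the draft with its flagged haplotigs still present, using LAST and last-split. Remove only the reads assigned to haplotigs, and assemble the remainder afresh. Affected regions will fall to roughly 55-fold, so reset the purging cutoffs each round. Continue until no haplotigs are found, then pick whichever round best combines contiguity with low BUSCO duplication, which may be an earlier one. If it has helped, that round should beat your once-purged draft while keeping its completeness.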